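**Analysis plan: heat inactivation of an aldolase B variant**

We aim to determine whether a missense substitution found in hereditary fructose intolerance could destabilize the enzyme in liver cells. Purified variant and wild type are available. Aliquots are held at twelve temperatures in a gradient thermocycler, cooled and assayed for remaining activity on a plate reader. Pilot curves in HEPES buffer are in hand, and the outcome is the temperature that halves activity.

We will heat both enzymes in 30% (w/v) Ficoll as well as in plain buffer. Crowded cytoplasm favours aggregation, so buffer alone could give a false negative. All four groups will run together in triplicate, with Ficoll equalized before the activity assay and readings normalized to matching unheated controls. We will report the variant-minus-wild-type midpoint difference in each medium, and the Ficoll difference minus the buffer difference, with confidence intervals. A negative contrast will indicate a selective disadvantage in Ficoll. Because precedent is sparse, we assume no particular effect size.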